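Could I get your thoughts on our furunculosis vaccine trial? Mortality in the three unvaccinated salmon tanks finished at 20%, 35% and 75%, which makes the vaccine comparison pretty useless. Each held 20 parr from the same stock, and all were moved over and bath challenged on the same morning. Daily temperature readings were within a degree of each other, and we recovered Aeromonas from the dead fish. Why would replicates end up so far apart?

My best bet is that the bath infected only a few fish per tank, and fish-to-fish spread did the rest. Salmon dying of furunculosis shed heavily, so one early case can drive a tank to 75% while its neighbour smoulders. Groups of 20 are noisy, but chance alone would rarely give 4, 7 and 15 deaths if fish died independently.

Plot daily mortality by tank and compare it with your husbandry records:

- Secondary spread would show as similar early losses, then a second wave in the worst tank. Remove moribund and dead fish at least twice daily and match water turnover.
- Uneven stress is next, since they were moved and challenged on the same morning. Look for early deaths in the tank that was netted last, held longest or had the poorest flow or oxygen. Distribute fish in rotation and acclimate them for two weeks.
- Unequal exposure is likely if mortality follows dosing order. Virulent A. salmonicida clumps and settles, so use one well-mixed suspension, match volumes and timing, and plate each bath.
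- Covert infection is worth checking if deaths began within two or three days. Screen the stock for carriers and include mock-challenged tanks.

Also confirm that your isolates are A. salmonicida, because motile Aeromonas species readily colonise carcasses.

Next time, I'd PIT-tag the fish and mix vaccinates and controls in every tank, say 20 to 25 of each in four tanks, with final numbers checked against the variation you've just seen. Both groups then share whatever outbreak develops. Vaccinates can lower the infection pressure, so pilot that arrangement first. If groups must stay separate, more tanks will help more than extra fish per tank.

For the current data, show each tank and fit a model that accounts for tank effects. If every vaccinated tank finished well below 20%, you still have encouraging evidence, though not a reliable estimate of protection.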